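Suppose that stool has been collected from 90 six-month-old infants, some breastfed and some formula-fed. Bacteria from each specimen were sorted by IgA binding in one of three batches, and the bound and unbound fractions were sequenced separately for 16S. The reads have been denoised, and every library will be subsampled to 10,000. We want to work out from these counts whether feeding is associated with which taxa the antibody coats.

The appropriate model follows from tracing how cells become scores.

1. An infant's two fractions yield raw totals P and N. These depend on input material, amplification and pooling, so they need not match.

2. Denoising tends to discard variants supported by very few reads. A variant at 0.01% expects ten reads among 100,000 but only one among 10,000. It may therefore survive only in the deeper library despite equal true abundance.

3. Subsampling equalizes totals without restoring anything discarded. Our variant ends up with about one read on one side and none on the other.

4. Add a pseudocount to the relative abundances to obtain pos and neg, and compute index = −(log pos − log neg) / (log pos + log neg). With a pseudocount of 0.0000001, one IgA+ read against none gives about −(−4 + 7) / (−4 − 7) = 0.27. A real doubling, 2% against 1%, gives just 0.08.

5. Which side loses variants depends on which was shallower. A natural summary is thus rel_depth = log2(P/N), which is zero at balance and changes sign when the fractions swap. Record it before subsampling, since afterward it is always zero.

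6. This mechanism is plausible but unproven, so the actual direction and strength must come from the data. After filtering sparse taxa within batches, test rel_depth and batch by PERMANOVA on Euclidean distances between index profiles. Test feeding after both, permuting within batches.

7. If rel_depth affects the index and varies with feeding, omitting it transfers its effect to the feeding coefficient. Hence, for each taxon, fit index ~ feeding + rel_depth + batch + age + sex. Control false discoveries, bootstrap the hits, and recheck them using log2(pos/neg) with a half-read pseudocount, here 0.00005.

8. Separating those coefficients requires the feeding groups to overlap in rel_depth. Otherwise, resequence or declare confounding. Real coating differences could also cause imbalance, so compare it with sorted cell counts and IgA+ percentages, and present adjusted and unadjusted estimates.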